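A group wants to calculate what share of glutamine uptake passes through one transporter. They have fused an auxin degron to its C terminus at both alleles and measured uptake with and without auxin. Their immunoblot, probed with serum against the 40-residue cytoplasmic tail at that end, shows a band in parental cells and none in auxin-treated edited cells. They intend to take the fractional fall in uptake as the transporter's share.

If the transporter's flux scales with its abundance and other routes stay constant, its share is f/D, where f is the fractional fall in uptake and D is depletion. The group assumes D = 1.

Within the linear range, a loading-normalised band has signal S = kP, where P is abundance and k is detection efficiency. Their comparison therefore gives:

S(edited)/S(parental) = [k(fusion)/k(native)] × [P(fusion)/P(native)].

Either factor can be zero. Tail serum may recognise very few epitopes, and if those require a free carboxyl terminus, k(fusion) vanishes despite denaturation and an intact tail. How commonly this happens is unknown.

The efficiency cancels only when fusion is compared with fusion and k exceeds zero. Hence, run parental, untreated edited and auxin-treated edited lysates, using an antibody against a region far from the tag. Require an untreated band at native apparent mass plus tag mass, and dilute that lysate to establish linearity and the detection limit. Then:

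D = 1 − S(edited, auxin)/S(edited, untreated).

If D is near zero, the uptake measurements cannot determine the transporter's share.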